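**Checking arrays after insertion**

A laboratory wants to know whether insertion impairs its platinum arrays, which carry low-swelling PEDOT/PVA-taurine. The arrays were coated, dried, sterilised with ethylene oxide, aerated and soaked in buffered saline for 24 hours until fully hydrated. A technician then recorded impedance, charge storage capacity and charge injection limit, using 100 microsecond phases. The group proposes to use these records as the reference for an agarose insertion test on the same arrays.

The records were taken after sterilisation and full rehydration, so they are the right reference. A baseline becomes misleading when it predates drying and ethylene oxide exposure, which tend to lower this coating's injection limit even if storage capacity looks stable. Here any such loss is already included, and the group can proceed as proposed.

1. Average the recorded site values within each array to obtain its reference. Apply no correction.
2. Prepare 0.6% agarose in buffered saline. Insert the arrays at 2–6 mm/s, following the planned surgical handling. Dry insertion is preferred, with time for the coating to rehydrate in the gel before readings begin.
3. With the arrays in place, record impedance and storage capacity using the technician's settings.
4. Deliver charge-balanced biphasic pulses with the same 100 microsecond phases. Take the voltage at the close of the cathodic phase and remove the immediate access voltage. Step up the current until this difference reaches −0.6 V against Ag/AgCl.
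5. Calculate the injection limit as that current multiplied by phase width and divided by geometric site area.
6. Withdraw the arrays and repeat the measurements in saline. Divide each array's mean, both in the gel and after removal, by its reference. Injection limit ratios near one are expected, and a fall beyond ordinary measurement scatter calls for a search for damage from insertion or handling.
7. Examine every site under a microscope, since a partly detached coating can still perform well electrically.

If the limits hold and the coatings remain attached, the arrays have passed this bench test, and the existing records stand as their pre-implant values. Agarose does not reveal every failure that occurs in living tissue. Devices used in surgery should be inserted only once and have their polarisation confirmed in place at the working pulse width.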